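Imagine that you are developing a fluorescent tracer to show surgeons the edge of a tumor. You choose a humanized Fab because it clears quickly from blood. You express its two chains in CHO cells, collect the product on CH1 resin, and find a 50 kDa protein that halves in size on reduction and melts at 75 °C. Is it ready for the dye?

The usual approach counts those results as four confirmations, but an impostor passes all four. Some humanized heavy-chain fragments, called Fd, slip past the chaperone BiP and emerge as stable, disulfide-linked pairs, even with light chain available. You could be labeling protein that never binds your target. So weigh the molecule, unreduced, by intact LC-MS. Sum the chain masses for Fd–light, Fd–Fd and light–light, take off two daltons per disulfide, adjust for modifications, and look for each. Then you know what is paired with what.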